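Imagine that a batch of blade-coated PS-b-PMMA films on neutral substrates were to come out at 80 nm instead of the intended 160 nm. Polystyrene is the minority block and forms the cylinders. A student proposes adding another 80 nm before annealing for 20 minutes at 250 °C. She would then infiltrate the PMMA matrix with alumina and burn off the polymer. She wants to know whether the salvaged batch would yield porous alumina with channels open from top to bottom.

**1. What pores would the salvaged films produce?**

They would produce channels lying parallel to the substrate. Alumina takes the shape of the PMMA matrix, and the polystyrene cylinders become the voids, so pore direction is settled before infiltration begins. These inverse cylinders stand vertically in one 160 nm coat but lie flat in two 80 nm coats. Topping up would correct the thickness while losing the orientation that the product needs. It is important to check which block is the minority, because PMMA cylinders respond differently: they are random in one coat and vertical in two.

**2. Both coats are the same polymer, so won't the anneal make them equivalent to one?**

No. The difference remains after 20 minutes at 250 °C, and a thickness reading gives no warning of it. My own suspicion is that a slight boundary between the coats lets each begin ordering independently, and that the joined film inherits the result. Whatever the reason, she cannot rely on that bake to stand the cylinders up, and infiltration will simply copy them as they lie.

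**3. What should she do to obtain open channels?**

She should make the full thickness in one pass on fresh neutral substrates. Suitable starting conditions are 1–3 wt% polymer in toluene, a blade speed of 15–35 mm/s and a gap near 50 µm. On spare pieces, she should adjust concentration and speed until a single dried coat measures 160 nm, remaking any film that falls well short. She can then coat the batch, anneal it as planned and cleave one piece to confirm that the cylinders cross the whole film. Infiltration and polymer removal follow that check.

The decision is to set the thin films aside and make the alumina from new, single-coat 160 nm films.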